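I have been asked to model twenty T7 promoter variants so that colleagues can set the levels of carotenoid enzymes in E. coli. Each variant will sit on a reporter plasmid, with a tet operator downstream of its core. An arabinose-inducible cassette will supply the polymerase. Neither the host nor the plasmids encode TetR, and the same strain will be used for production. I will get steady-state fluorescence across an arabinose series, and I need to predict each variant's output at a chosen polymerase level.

These readings arise when polymerase binds a core and transcribes the reporter, so output climbs with polymerase and then saturates. Where that happens depends on drive, x = T/K_A, the polymerase level divided by the core's activation constant.

The operator makes me pause. When a T7 promoter in E. coli is repressed, it levels off above background even at saturating repressor. That floor depends on the operator and grows with drive, and ordinary competitive binding misses it. For such a job I would add δx outside the binding fraction, fit δ for each repressor and operator arrangement, and check the floor on a very different core.

But these cells contain no TetR, either now or in production. Nothing represses the promoters, so I have no repression floor to predict. Whatever causes that leak, an ordinary activation curve answers my question:

G = β + αx^m/(1 + x^m).

Here G is output, β is background, α is amplitude and m sets the steepness. I will work through it in this order.

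1. I will swap the polymerase gene for a reporter and run the arabinose series, to convert inducer concentrations into relative values of T.
2. I will confirm that the operator does not drive expression alone, and measure every assembled promoter without polymerase. Joining a core to an operator sometimes creates host-driven activity, and adding that activity to the construct's β is a workable correction.
3. I will titrate polymerase on a reference core and fit α, β, m and K_A. An exponent of 1.34 works for T7, but I will leave it free.
4. With the shared parameters fixed, I will get each remaining K_A from output at subsaturating polymerase, where the cores can be told apart.
5. I will calculate each variant's output at the requested polymerase level.

I am going ahead with the plain Hill curve, and my colleagues will get a table of K_A values and predicted outputs.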